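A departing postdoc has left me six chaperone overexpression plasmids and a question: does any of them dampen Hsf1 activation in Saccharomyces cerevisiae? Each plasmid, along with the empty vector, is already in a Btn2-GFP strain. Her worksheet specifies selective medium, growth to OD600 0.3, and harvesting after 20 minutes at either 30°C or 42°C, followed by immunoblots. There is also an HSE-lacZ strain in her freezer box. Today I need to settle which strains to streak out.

My first thought was whether I ought to put all the plasmids into the lacZ strain too. I would if the worksheet included peroxide, starvation or some unfamiliar treatment. Good heat induction says little about those: tagged Btn2 can be nearly blind to peroxide, and the synthetic element can be nearly blind to glucose withdrawal. Then I would have to qualify each reporter for each stress and avoid letting one veto the other.

But the worksheet has just a temperature shift, in cells growing exponentially. That is the situation in which any one of these reporters should suffice, so I will streak the seven Btn2-GFP strains and get on with it.

For each lane I will take GFP over actin, and for each plasmid I will divide the 42°C value by the 30°C value. I will compare those ratios with empty vector across independent cultures, keeping the basal values in view. Since reporter performance is not consistent from lab to lab, I will make sure the vector control rises clearly before interpreting any dampening.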